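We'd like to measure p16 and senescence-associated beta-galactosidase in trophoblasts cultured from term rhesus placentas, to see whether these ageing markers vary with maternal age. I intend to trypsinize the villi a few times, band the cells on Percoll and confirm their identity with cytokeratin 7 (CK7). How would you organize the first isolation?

In day 52–55 rhesus villi, later digests give more uniform trophoblast cultures without extra stroma, an advantage invisible with CK7 alone. Term tissue may behave differently, so compare before stopping early.

At 37 °C, run two still 10-minute digests (0.1%, then 0.2% trypsin) and six agitated 30-minute digests (0.2%). Band pools 1–3 and 4–8 separately, plate equally, and co-stain CK7 and vimentin after 24 hours. Adopt the late pool if yield suffices and roughly 90% or more show only CK7. Failing that, screen individual rounds and combine the best.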